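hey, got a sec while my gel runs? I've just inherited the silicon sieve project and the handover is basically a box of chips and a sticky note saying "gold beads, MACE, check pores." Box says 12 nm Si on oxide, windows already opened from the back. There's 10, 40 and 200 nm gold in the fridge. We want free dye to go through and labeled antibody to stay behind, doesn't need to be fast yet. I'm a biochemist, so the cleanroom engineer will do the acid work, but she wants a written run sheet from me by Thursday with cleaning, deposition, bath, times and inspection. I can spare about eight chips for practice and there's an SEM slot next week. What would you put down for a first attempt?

I'd start with the 40 nm gold and compare it with 10 nm. In silicon this thin, pores can be much smaller than the beads, and you want about 4 to 6 nm to retain IgG. The 200 nm also works, but fewer beads per drop means fewer pores. Keep the peroxide very low, or beads can travel sideways and cut slits that could leak antibody.

Here's a starting run sheet, with times to be calibrated:

1. Inspect all eight windows optically. Ask the engineer whether oxide remains underneath, since it blocks flow and needs protecting from HF at the back during the etch.
2. Clean with gentle oxygen plasma, about 50 W for 30 to 60 seconds. Never sonicate.
3. Cover the front with colloid diluted 1:10 in ultrapure water, let it dry, then rinse gently. Use citrate-capped stock. Give four chips 40 nm, three 10 nm and one water only.
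4. Have the engineer prepare fresh 49% HF, 30% peroxide and water at 320:1:160 by volume (about 20 mM peroxide), in HF-compatible plastic under her approved procedure.
5. Etch with a 10 to 20 µL drop per chip at room temperature. Use 15, 30, 60 and 120 seconds for 40 nm, the first three times for 10 nm, and 120 seconds for the blank. Rinse in three water baths.
6. Strip the gold with iodine/potassium iodide for about a minute and rinse. Have her clear any remaining backing oxide with buffered HF, timed to its thickness.
7. Rinse in water, then isopropanol, and air dry.
8. Use SEM to check density, slits and tears. If you see slits, halve the peroxide at the same HF next time. Pores this small may need TEM, so don't reject a chip for looking blank.

Then test dye and labeled antibody in different colors, prewetting with isopropanol and exchanging into buffer. Desalt the antibody first, since leftover free dye mimics a leak, and sample the far side at one hour and overnight.

If both cross, suspect the seal, tears, slits or overetching. If neither does, check wetting and leftover oxide before trying more beads or longer etches. The blank should pass nothing.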